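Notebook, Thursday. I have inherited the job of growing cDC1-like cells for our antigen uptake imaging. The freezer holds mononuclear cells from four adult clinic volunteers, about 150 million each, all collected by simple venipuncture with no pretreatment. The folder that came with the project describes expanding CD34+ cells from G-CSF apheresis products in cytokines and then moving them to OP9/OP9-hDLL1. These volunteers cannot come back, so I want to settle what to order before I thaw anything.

My donors weren't mobilized, so the folder's approach could waste them. Their progenitors may sit idle in cytokines and yield little on mouse stroma alone. I'll order human bone marrow mesenchymal stromal cells, irradiate both feeders, and lay down 2,250 with 750 OP9-hDLL1 per well. Next day, 1,000 freshly sorted progenitors go straight on, with the FLT3L-based cytokine mix. I'm hoping for roughly hundredfold growth, tenfold beyond OP9/OP9-hDLL1, and a richer cDC1-like fraction. Evidence is limited and labs disagree, so I'll compare both layers using spare adult blood first.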